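Intact chromosomes in the first meiotic division can persuade an observer that a plant's DNA repair defect has been cured. In the second division, the same line may show widespread fragmentation. Broken pieces are probably held in place by their sister chromatids, so the damage appears only once the sisters separate.

More generally, a system can look sound right up to the stage that makes a new demand on it.

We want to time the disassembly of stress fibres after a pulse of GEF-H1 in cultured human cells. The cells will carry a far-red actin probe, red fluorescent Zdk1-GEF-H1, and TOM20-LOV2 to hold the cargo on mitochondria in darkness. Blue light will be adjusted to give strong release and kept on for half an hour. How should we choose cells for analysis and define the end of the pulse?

So far, the tool is being validated on its outward journey, although the question concerns its return. Strong release is the reassuring first division. Darkness is the second, when anchors must prove accessible and cargo mobile. Selecting on release alone would admit cells whose pulse never ended, making disassembly seem slow or absent.

Although LOV2 itself resets within tens of seconds, plain TOM20-LOV2 takes this cargo back poorly, probably because it forms aggregates. Scoring later is thus only part of the remedy, since the tool also needs changing. Separate TOM20 from LOV2 with moxBFP between coiled-coil linkers. As only about half of cells recover from long illumination even with this design, collect at least double the number required.

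Follow bleach-corrected epifluorescence in a region clear of the nucleus and dense mitochondria through about 30 minutes of darkness. Keep cells whose cargo leaves the cytosol for mitochondria, report the rejects, and time disassembly against each cell's own measured decline.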